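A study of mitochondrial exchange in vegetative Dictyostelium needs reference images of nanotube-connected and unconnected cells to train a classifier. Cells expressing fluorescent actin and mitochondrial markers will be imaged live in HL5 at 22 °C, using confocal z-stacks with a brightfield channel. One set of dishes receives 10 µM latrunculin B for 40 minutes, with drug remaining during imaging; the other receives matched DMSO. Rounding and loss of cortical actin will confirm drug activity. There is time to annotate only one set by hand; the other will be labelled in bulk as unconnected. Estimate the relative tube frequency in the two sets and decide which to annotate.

Whichever set is labelled in bulk has to be nearly free of tubes, and it is tempting to assume that removing actin guarantees this. But rounding and loss of cortical actin show only that latrunculin worked on the cytoskeleton. Actin may be needed to push out a protrusion without being needed to maintain a membrane connection that already exists.

Consider what the untreated cells are doing. Vegetative Dictyostelium in HL5 crawl, make brief contacts and pull apart, with a contractile cortex that helps retract or break thin strands. Their many filopodia mostly end freely, and bridges left by division are short-lived. I would expect true connections in only a small minority at any instant.

Latrunculin changes that balance. As spread cells round up, they can leave membrane strands attached to neighbours. Membrane without a supporting cortex is easier to draw into tubes, microtubules remain available to support them, and cells that have stopped crawling are less likely to snap them. Keeping the drug present prevents actin recovery, but does nothing to clear those strands. They might be nearly invisible in the actin channel, although brightfield could reveal them. Whether they actually pass mitochondria is a separate question that shape alone cannot settle.

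My estimate is therefore that tube-like connections will be at least as common after latrunculin, and plausibly several times more common. That is a mechanistic expectation, and the facts don't support a precise ratio. Calling all treated cells unconnected risks mislabelling your richest source of examples, while teaching the classifier that round cells are negative. Annotating them instead supplies both classes with the same rounded shape, though performance on untreated cells would remain unproven.

Annotate the latrunculin set, using brightfield alongside the fluorescence stacks, and bulk-label the DMSO set. Before applying that label, skim a few DMSO fields. If connections are rare, proceed; if they are common, leave that set out and take both classes from the annotated images.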